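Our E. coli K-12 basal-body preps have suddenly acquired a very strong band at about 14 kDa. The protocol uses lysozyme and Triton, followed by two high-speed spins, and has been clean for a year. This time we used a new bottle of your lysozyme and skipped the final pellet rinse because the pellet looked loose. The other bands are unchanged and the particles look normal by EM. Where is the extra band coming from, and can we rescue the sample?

The band is almost certainly lysozyme (14.3 kDa), and the sample should be fine. Lysozyme is very basic and clings to residual LPS and DNA, and skipping the rinse would also have left more supernatant behind. To confirm, run a little of the new lysozyme beside your prep.

If you only need EM, use the sample as it is. Otherwise, wash it:

- Dilute at least tenfold in your usual cold resuspension buffer with 0.1% Triton X-100 and 0.3 M NaCl to loosen bound lysozyme. Try an aliquot first if the sample is precious.
- Pellet at about 100,000 × g for an hour at 4 °C, then pipette off the supernatant promptly and save it.
- Rinse gently, let the pellet soften on ice in your usual buffer, and resuspend. Check equivalent amounts of pellet and supernatant on a gel, where most of the band should now be in the supernatant.

If the band persists or the pellet is still too loose, a 20 to 50% sucrose gradient in the same salty buffer should leave lysozyme near the top.

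Next time, respin a loose pellet rather than skipping the rinse. If the band returns with the rinse restored, check the stock concentration and compare the bottles' activity per milligram, since you may be able to use less of the new one.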